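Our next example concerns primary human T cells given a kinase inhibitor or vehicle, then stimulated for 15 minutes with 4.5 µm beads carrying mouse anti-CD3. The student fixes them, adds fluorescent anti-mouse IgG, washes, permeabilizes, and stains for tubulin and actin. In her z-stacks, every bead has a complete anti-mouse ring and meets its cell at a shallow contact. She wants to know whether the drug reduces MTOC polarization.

Images like these arise when a bead engages receptors on one side of a cell and the MTOC travels toward that contact. The bead marks the synapse, so distance serves as our readout.

Recall when that reasoning fails. Jurkat cells can engulf anti-CD3 beads efficiently, and primary cells can take them up too. Once inside, a bead may be near the MTOC merely because space is limited. Where that happens often, we stimulate on a flat surface.

Now look at her order of staining. The anti-mouse antibody went on before permeabilization, so it could reach only exposed beads, and it reached all of them. The shallow contacts also exclude deep wrapping. These beads are outside in both conditions.

She can therefore proceed as usual. She measures the three-dimensional distance from each MTOC to the bead's center and calls anything below 4 µm polarized, which is 1.75 µm from its surface. Then she compares the polarized fractions for drug and vehicle across donors. Her bead assay answers her question.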